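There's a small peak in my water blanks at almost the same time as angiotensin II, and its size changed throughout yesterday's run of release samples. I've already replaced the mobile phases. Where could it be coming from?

My best bet is carryover from the injector, since angiotensin II can stick to the needle, seat and valve seal. Look at yesterday's sequence first. If the peak was largest after concentrated samples or standards and smaller after dilute ones, you very likely have carryover.

To locate it, inject your top standard followed by three blanks, each of fresh water in a new vial. Then repeat the standard and run the gradient without an injection, keeping the injector out of the flow path if your system allows.

If the peak shrinks across the blanks and is missing without an injection, it's the injector. Use a longer needle wash with about 50% acetonitrile and 0.1% formic acid, which usually clears peptides better than neat organic. If it persists, clean or replace the needle seat and rotor seal.

If it appears without an injection and fades over repeated runs, the column or guard is probably holding peptide, perhaps on material deposited from your release samples. Replace the guard and add two or three quick cycles between 5 and 90% acetonitrile after each run.

If the fresh blanks are all clean, reinject yesterday's. A repeatedly sampled blank vial can pick up peptide from the needle, and the water or pipette may also have been contaminated. Use a separate vial for every blank, and fill them before handling stock.

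If it never fades, it may be an unrelated system contaminant collecting on the column. Triple the equilibration time and see whether it grows. If so, clean the bottles and inlet filters and try another source of water and additive, since fresh mobile phase may share the same contamination.

Yesterday's data may well be usable. A common limit is a blank peak below 20% of your lowest standard's area. Above that, rerun the dilute samples that followed concentrated ones, in ascending order with blanks between sets. Don't subtract the blank, because its contribution varies with each injection.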